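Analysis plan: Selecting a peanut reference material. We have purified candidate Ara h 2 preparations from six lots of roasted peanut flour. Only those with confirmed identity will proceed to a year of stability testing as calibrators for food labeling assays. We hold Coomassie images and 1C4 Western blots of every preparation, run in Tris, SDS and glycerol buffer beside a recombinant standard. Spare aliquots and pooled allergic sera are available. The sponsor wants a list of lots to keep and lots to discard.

An empty 1C4 lane does not establish that Ara h 2 is missing, because this antibody can overlook the unreduced protein from roasted peanuts while still detecting a recombinant standard. The existing blots lacked reductant, so no lot will be discarded on their evidence.

We will retest paired aliquots with and without 75 mM final DTT, heated for 10 minutes at 95 °C and loaded at 2 µg in separated lanes. Matching gels will provide Coomassie staining, a 1C4 blot and a serum IgE blot.

A lot will advance if its reduced aliquot gives the expected 1C4 doublet around 16–18 kDa, regardless of the unreduced result. A lot that is positive by stain and IgE but negative with 1C4 will be held for investigation of antibody recognition. The standard will verify only that the detection reagents work, and intensity relative to it will not be used to assign content.

Support for this rule is qualitative and its mechanism is unknown. The paired aliquots will show whether it holds for our flours.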